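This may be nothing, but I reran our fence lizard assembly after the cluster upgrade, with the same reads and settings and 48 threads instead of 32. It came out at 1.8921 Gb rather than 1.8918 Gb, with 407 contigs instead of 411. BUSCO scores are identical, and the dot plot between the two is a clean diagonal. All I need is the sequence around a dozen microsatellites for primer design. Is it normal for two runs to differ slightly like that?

Yes, that's normal. Many assemblers process reads in a slightly different order from run to run, especially with a different thread count, so a few close calls in repeats go the other way. Your difference is under 0.02% of the genome, and with identical BUSCO scores and a clean diagonal, there's nothing to chase.

Use either assembly, note which one, and go ahead with the primers. Pull about 300 bases on each side of each microsatellite and run Primer3, aiming for products of 100 to 350 bp and melting temperatures near 60°C. BLAST the primers against the whole assembly to check that each pair amplifies just one locus, since lizard microsatellites often sit beside transposable elements.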